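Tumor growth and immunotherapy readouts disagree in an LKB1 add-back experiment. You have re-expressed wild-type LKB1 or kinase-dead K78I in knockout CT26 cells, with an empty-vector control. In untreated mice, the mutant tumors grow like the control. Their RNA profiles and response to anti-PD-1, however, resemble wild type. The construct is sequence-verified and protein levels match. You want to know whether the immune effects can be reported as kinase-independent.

This pattern can appear when phenotypes need different amounts of kinase activity. K78I is reported to retain roughly 10%, which may be enough for transcription and treatment response but too little to suppress growth. Calling its effects kinase-independent risks inventing a scaffolding function.

The main remedy is to repeat the comparison with equally expressed D194A, an inactive allele whose transcriptional profile is expected to resemble the knockout. Include anti-PD-1 treatment, because the evidence for that endpoint is less direct.

Assay phospho-SIK in every line, using wild-type lysate diluted in knockout lysate to confirm detection below 10%. Score each phenotype as (mutant − vector)/(wild type − vector), taking log expression for LKB1-responsive genes.

Rescue confined to K78I points to a low activity requirement, while failure of both mutants points to a higher one. Check localization and partner binding before accepting any failure. Claim kinase independence only where D194A also rescues.

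If you cannot add the line, report K78I as a hypomorph, describe the split as compatible with differing thresholds, and state that scaffolding remains untested.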